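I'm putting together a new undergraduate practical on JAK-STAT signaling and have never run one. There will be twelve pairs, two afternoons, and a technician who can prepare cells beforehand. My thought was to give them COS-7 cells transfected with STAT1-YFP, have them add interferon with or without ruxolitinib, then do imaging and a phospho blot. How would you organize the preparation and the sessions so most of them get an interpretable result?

I'd treat, fix and lyse on the first afternoon, then image during the blot incubations on the second. Use human IFNγ, which works on COS-7 cells and gives clear nuclear accumulation of STAT1. Give each pair four conditions: vehicle, IFNγ, ruxolitinib, and both.

The technician's preparation matters most:

- A few weeks ahead, pilot the whole practical with the same reagents. Keep fixed cells, images and frozen lysates as backups.
- In the pilot, compare vehicle lanes from transfected and untransfected cells. In some systems, overexpressed STAT1 is phosphorylated on Y701 without interferon, making induction look weak. If you see this, try less plasmid or use untransfected cells for the class blot.
- Two days ahead, seed four coverslips and four wells of a 12-well plate per pair, plus three spare sets.
- One day ahead, transfect at about 70% confluence from one master mix. Start with 250 ng DNA per 24-well coverslip and 500 ng per blot well, since heavy overexpression obscures translocation.

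On the first afternoon, allow four hours:

- Students add 1 µM ruxolitinib or matched DMSO for 30 minutes, then 20 ng/mL IFNγ or medium for 30 minutes at 37°C.
- One partner fixes coverslips in 4% formaldehyde for 15 minutes in a fume hood, washes, and mounts with DAPI.
- The other rinses the blot wells, lyses directly in 100 µL reducing sample buffer to preserve phosphorylation, and heats at 95°C for five minutes.
- They load two sets of 15 µL samples on a precast gel. The technician transfers, blocks in 5% BSA, and incubates the halves overnight in anti-pY701 or anti-STAT1, typically at 1:1,000.

On the second afternoon, students wash, add secondary for an hour and develop, rotating through the microscopes meanwhile. Have them score 50 moderately fluorescent cells per coded coverslip and pool the class data, so one failed sample doesn't sink anyone.

With a clean pilot, expect strong nuclear accumulation and phosphorylation only with IFNγ alone. Warn them that STAT1-YFP runs near 120 kDa and endogenous STAT1 near 90 kDa, and have them score each separately. The endogenous band gives a result even if transfection fails.

If sessions last only three hours, have the technician run the gels. If they are a week apart, refrigerate the slides in the dark and start the primary the night before.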